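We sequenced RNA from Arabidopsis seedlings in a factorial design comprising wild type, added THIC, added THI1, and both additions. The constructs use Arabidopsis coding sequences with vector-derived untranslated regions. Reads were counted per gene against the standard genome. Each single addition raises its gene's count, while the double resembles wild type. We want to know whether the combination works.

Recount reads unique to each construct, and measure thiamin and its phosphates individually.

A gene's count is C = N + T, where N is native and T transgenic. Wild type gives W. If pathway activity lowers N to fW, then C/W = f + T/W, which equals one whenever T = (1 − f)W. Thus C cannot determine T, and flat counts can accompany over tenfold more free thiamin. This apparently applies to both riboswitch-controlled THIC and riboswitch-free THI1. Repression is only inferred, so check it using native-only untranslated reads.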